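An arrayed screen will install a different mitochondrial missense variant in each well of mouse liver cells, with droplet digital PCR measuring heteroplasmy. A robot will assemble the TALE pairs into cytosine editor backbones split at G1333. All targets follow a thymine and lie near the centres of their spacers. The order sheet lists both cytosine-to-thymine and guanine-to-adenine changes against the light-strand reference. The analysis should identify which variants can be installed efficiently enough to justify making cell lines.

The two kinds of change on the order sheet place the target cytosines on different strands. Because deaminase orientation influences strand preference, one assembly layout for the whole plate could make an entire class of variants seem hard to install.

We will assign halves well by well, always giving G1333-C to the TALE recognizing the strand opposite the target. Guanine-to-adenine entries have heavy-strand cytosines and will receive G1333-C on the light-strand TALE. Cytosine-to-thymine entries will receive it on the heavy-strand TALE. The partner will carry G1333-N. Evidence for this default is limited to one mouse line, so we will compare reciprocal constructs in sorted cells at one week before rejecting any variant.

Droplet assays report only the probed site. Shortlisted wells will therefore undergo whole mitochondrial genome sequencing, and we will divide their mean non-target cytosine-to-thymine frequency by the untreated mean. Editors with high ratios will be rebuilt for lower expression, using a 3′ hammerhead ribozyme, T2A linkage or both to approach background. Final rankings will use heteroplasmy remeasured with those constructs.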